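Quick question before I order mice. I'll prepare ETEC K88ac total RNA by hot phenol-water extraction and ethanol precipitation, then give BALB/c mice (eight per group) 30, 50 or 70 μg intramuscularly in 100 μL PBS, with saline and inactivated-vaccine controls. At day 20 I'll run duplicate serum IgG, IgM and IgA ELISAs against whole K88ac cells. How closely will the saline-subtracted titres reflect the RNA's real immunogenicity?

Let's list what the RNA mice receive that the saline mice don't. Hot phenol-water is also the classic way to extract lipopolysaccharide, which enters the aqueous phase with RNA and can follow it through ethanol precipitation. Most protein is removed, but we should expect substantial LPS, which a good A260/A280 ratio won't reveal.

How much would matter? Just 1% contamination gives us 0.3 to 0.7 μg per mouse, enough to raise antibodies, and we could easily have far more. Our ELISA uses whole cells covered in that same LPS. Saline subtraction cancels none of this, and the vaccine control only shows that the assay works. Even a dose response won't help, because LPS rises with the RNA dose.

Meanwhile, naked RNA degrades quickly, and bacterial transcripts are poorly translated in mouse cells. It may act as an adjuvant, but it offers little route to antibodies against the bacterial surface.

So we should expect the titres, especially IgM and IgG, to reflect mostly LPS and say little about RNA. Before ordering mice, let's purify further, measure endotoxin, and add RNase-digested and matched LPS-only groups. We should also test sera after absorption with this strain's LPS. Only a response lost on RNase digestion can be called RNA-dependent.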